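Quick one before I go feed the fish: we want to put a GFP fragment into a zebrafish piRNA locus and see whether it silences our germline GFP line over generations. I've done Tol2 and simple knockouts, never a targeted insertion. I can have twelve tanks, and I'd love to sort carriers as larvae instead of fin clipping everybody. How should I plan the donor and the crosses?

I'd use a GeneWeld-style donor carrying a promoterless GFP fragment and a loxP-flanked red lens marker, so you can sort carriers at three to four days. Use 300 to 500 bp matching your reporter, antisense to cluster transcription if the locus is single-stranded. Check the red marker for shared sequence, since mCherry often has GFP-derived ends, and avoid sharing the reporter's UTRs.

Choose a unique stretch with abundant piRNAs in ovary data, sequence it in your fish and test three guides. Flank the cargo with 48 bp homology arms and universal guide sites so Cas9 releases it in the embryo. Inject at the one-cell stage with roughly 150 pg Cas9 mRNA, 25 pg of each guide and 10 pg donor. Use fish without the reporter, and check junctions in a few embryos before raising 60 to 80.

Outcross the adults and screen about 100 larvae each, since transmission can be low. Sequence both junctions and check for backbone, because random integrations glow too. The cluster may also silence your marker, so PCR pools of dark larvae. If correct insertions are dark, fall back on larval tail clips at three days.

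Aim for two independent lines. Cross F1 carriers to the GFP line in both directions, ideally using reporter homozygotes, since maternal piRNAs should make silencing stronger through mothers. Compare F2 carriers with their noncarrier siblings and an unexposed reporter cross. You need that last control because noncarriers can inherit piRNAs too. Continue through females to F3 and F4, keeping reporter copy number constant and following noncarriers to test persistence.

Start with four tanks for injected fish, two for the reporter, two for wild types and four for F1s, then reuse the founder tanks. Expect your first adult comparisons in about a year.

Maternal GFP can linger in larval germ cells and hide silencing, so score older gonads or the females' eggs, then confirm GFP piRNAs by sequencing. If piRNAs are present but GFP stays on, remove the marker and retest before calling it negative. A strong promoter inside a cluster might leave the insert's piRNAs inactive, though that is uncertain in fish. Inject Cre mRNA into embryos from carriers and confirm excision in the next generation by PCR, which means clipping for that subline.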